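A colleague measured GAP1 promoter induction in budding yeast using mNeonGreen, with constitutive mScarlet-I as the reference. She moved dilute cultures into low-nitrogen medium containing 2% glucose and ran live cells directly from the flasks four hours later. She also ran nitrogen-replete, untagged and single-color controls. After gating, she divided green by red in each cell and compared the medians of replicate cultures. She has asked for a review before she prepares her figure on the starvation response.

Her normalization is appropriate. Starved yeast carrying this pair of proteins deserve a second look, because removing or exhausting glucose can strongly acidify a subset of cells. Those cells lose much of their mNeonGreen fluorescence while keeping mScarlet-I, so the ratio splits even when promoter activity is equal. Such experiments call for an mScarlet-I reporter divided by forward scatter.

Her medium, though, contains 2% glucose, which dilute cultures will not use up in four hours. The cells also went directly to the instrument, without a wait in sugar-free buffer. Nitrogen limitation over this period is not expected to produce a distinct acidic population. Near neutral pH, both proteins are almost fully fluorescent, and the red reference accounts for differences in general expression that scatter would miss. She has no reason to rebuild the strain.

She should finish the analysis in the standard way.

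1. Apply the same gating rules to all samples, removing debris, doublets and budding cells.
2. Use the untagged cells to subtract autofluorescence and the single-color cells to correct spillover.
3. Confirm that both channels are on scale and that red is comfortably above background.
4. Divide corrected green by corrected red within each cell.
5. Take the median for each culture, and divide it by the matched nitrogen-replete median to obtain fold induction.
6. Show the single-cell distributions beside these summaries, and calculate uncertainty across independent cultures, since cells from one flask are not independent replicates.

The legend should describe the result as GAP1 reporter expression relative to the constitutive reference, and it should give the glucose concentration and sampling time. As with any stable fluorescent protein, the signal reflects expression accumulated over the preceding hours. With those details stated, she can go ahead with the figure.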